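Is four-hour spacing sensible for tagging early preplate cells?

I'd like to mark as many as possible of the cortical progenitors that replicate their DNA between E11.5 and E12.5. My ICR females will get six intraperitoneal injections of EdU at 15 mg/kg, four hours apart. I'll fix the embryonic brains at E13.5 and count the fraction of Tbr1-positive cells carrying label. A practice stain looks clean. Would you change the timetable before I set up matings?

Best answer: Keep your timetable. Closely spaced injections are the usual way to reduce the chance that a progenitor passes through S phase between pulses.

The reason to back off would be a need for the offspring to be born and reared. In that case, your regimen at this stage can cost nearly every pup through stillbirth or abandonment, and you would start with four injections six hours apart. You are fixing the brains at E13.5, so delivery and nursing never enter into your experiment. Wider spacing would risk missing cells to prevent a loss that you cannot incur.

Give the six injections at 0, 4, 8, 12, 16, and 20 hours. Divide the number of cells positive for both EdU and Tbr1 by all Tbr1-positive cells, sampling matched rostrocaudal levels. A single-injection litter will show how much the repeats add.

EdU can still harm embryonic tissue, so compare cortical thickness and cell death with vehicle-injected controls. Also remember that dividing progenitors pass on label, so some positive neurons may have been born after your last injection.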